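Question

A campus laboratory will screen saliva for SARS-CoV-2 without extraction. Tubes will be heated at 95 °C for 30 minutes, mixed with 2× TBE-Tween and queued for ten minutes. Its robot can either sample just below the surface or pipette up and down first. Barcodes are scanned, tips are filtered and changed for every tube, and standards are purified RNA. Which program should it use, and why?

Model answer

Carryover between tubes is the obvious worry, but fresh filtered tips address that in both programs.

What differs is how much crude material reaches the enzymes. Whatever accompanies a target can hamper its detection, while clean standards perform perfectly. In Nanopore sequencing, for instance, adding more DNA extract can give a poorer library, reportedly because its buffer inhibits the preparation.

Pipetting up and down would lift salivary particulates, which probably inhibit RT-PCR, into the aliquot. Threshold cycles can then rise, so weakly positive students would be cleared.

Choose surface sampling. Keep tubes upright and undisturbed for at least five minutes after the last mixing, then transfer 5 µL of supernatant into 15 µL of master mix. Since the benefit varies between laboratories, run both programs on a few dozen individually spiked salivas first. Even settled specimens can lose viral signal while the human RNase P control amplifies normally, so follow a suspicious negative with extraction or a swab.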